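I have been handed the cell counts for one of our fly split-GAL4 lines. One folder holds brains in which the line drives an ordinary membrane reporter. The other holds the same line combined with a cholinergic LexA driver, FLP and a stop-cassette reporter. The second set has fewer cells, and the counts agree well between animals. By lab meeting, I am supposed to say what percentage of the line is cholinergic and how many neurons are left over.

Before dividing or subtracting, I need to know that the cells in the second folder belong to the population in the first. These are different genotypes with different reporters, so the intersection could include cells that the parent never showed. Those would inflate my percentage and shrink my remainder, however consistent the counts.

Could that matter much? Supposed subsets can add up to nearly twice their parent. The evidence is thin and the cause unsettled, so I must check our line.

I will request matched GABAergic and glutamatergic intersections and add all three counts. An excess beyond counting error means overlap, outside cells or both, and GABA staining of each intersection will help separate those explanations. Even a matching total could hide missed cells offsetting extra ones.

What I really need is ChAT in situ hybridisation in the parent genotype. Then I can divide double-positive cells by all reporter-positive cells in each brain.

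For lab meeting, I will show each count with its genotype, spread and sample size, and leave out the percentage and remainder.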